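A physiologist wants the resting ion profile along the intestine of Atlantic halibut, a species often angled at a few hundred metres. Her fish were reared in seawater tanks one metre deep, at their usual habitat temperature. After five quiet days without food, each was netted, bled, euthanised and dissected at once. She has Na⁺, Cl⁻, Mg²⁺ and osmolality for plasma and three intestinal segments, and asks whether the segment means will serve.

Begin with what a sample contains. If seawater makes up a fraction f of a segment's fluid, then for any ion,

measured = (1 − f) × resting + f × seawater.

Rearranging gives

measured − resting = f × (seawater − resting).

Seawater is richer in Na⁺ and Cl⁻ than intestinal fluid and poorer in Mg²⁺, so any admixture raises the first two and lowers the third. Dragging a fish up through hundreds of metres probably makes f appreciable, especially anteriorly, and the resulting profile imitates absorption. In that case the resting term must come from fish allowed to recover at habitat temperature.

These halibut, however, grew up in one metre of water. They underwent no ascent, so the f due to hauling is zero and the equation reduces to measured = resting. The seawater they normally drink is part of the physiology being measured. They were also already quiet and fasted, so further holding would correct nothing.

She should use the immediate dissections, report segment means with their uncertainty, and compare segments while accounting for repeated samples within fish. Any gradient can be interpreted physiologically.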